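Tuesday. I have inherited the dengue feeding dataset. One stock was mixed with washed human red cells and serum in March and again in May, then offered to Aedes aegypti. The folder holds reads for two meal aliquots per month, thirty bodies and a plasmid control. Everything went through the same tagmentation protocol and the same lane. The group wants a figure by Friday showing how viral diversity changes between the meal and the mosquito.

I could simply subtract meal diversity from body diversity, but that assumes equal error backgrounds. A common protocol and lane say nothing about what happened to the RNA beforehand. The meal RNA came from blood, where guanine may oxidize and then pair with adenine during copying. I would see G>T in the reads, with good quality and on both strands. That could inflate the baseline several-fold, exaggerating a bottleneck or hiding diversification.

Tagmentation cannot undo this. The plasmid never met blood, and aliquots from one month could agree while sharing the bias. So I need to compare the meals directly with the bodies.

1. I will call variants per sample at matched depth, keep the rare ones, and use the plasmid to estimate general background error.
2. I will count all twelve substitution types in genome orientation, leaving G>U and C>A separate. Each X>Y rate is Y bases at consensus X sites divided by total depth there.
3. I will set March meals, May meals and bodies side by side, and plot calls along the genome, colored by type. Everything else depends on this. Rare, scattered G>U enriched only in meals suggests damage. An excess everywhere points to something shared, such as library preparation. If spectra are comparable, I will skip correction.
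4. If one month is affected, the other can supply the baseline. If both are, I will ask to sequence the stock. My last resort is to exclude G>U within the affected frequency range from meals and bodies, flagged as uncertain because some may be real. A flat 2% cutoff could remove most true input variants.
5. I will recalculate every metric with and without G>U, including those from raw counts. Per-site diversity is about 1 − Σp², with p the allele frequencies. Raw-count Shannon entropy can barely move despite the artifact, so similar values will not reassure me.

The evidence for this problem is narrow and oxidation is unproven, so my spectra must justify any filter. Friday's figure should show whether the months agree better and whether the difference from bodies survives.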